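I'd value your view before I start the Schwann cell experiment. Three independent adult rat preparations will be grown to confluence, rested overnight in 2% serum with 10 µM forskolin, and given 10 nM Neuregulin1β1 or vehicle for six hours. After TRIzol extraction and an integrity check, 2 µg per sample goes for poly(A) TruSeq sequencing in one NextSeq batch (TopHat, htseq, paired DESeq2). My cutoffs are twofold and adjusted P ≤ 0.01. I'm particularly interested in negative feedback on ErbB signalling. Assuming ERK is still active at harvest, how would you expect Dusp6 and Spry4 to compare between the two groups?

I picture a confluent Schwann cell after a night in low serum and forskolin, with raised cAMP and fairly modest ERK activity. Neuregulin at 10 nM is ample to engage ErbB2/ErbB3, and ERK activates within minutes. Over roughly the next hour or two, ERK-responsive ETS factors drive transcription of Dusp6 and Spry4, whose products then restrain the pathway.

Could that feedback have erased the response by six hours? These messages are fairly short-lived, so they would fall back if the signal ended early. With ERK still active at harvest, however, their transcription should continue, even if levels have passed their peak. TRIzol then stops the cell's responses almost immediately. I also wonder about forskolin, since cAMP dampens Raf signalling in some cells. In Schwann cells it generally cooperates with neuregulin, and both groups receive it. To hide the induction, forskolin and 2% serum would have to hold these genes near their maximum in the controls, which seems unlikely.

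After lysis, could library preparation or counting create a false difference? Poly(A) selection, amplification and mapping favour some transcripts, but I am comparing each gene with itself in intact RNA processed the same way and sequenced together, so those biases largely cancel. An artefact would need to be about twofold and track treatment across all three preparations, and I see nothing here that would do that.

I expect both Dusp6 and Spry4 to be higher with neuregulin than with vehicle, roughly severalfold, and probably to clear your twofold and adjusted P ≤ 0.01 cutoffs. I would run the experiment as planned and read their rise as induction of ERK-driven negative feedback. That is compatible with continuing ERK activity, because these regulators can temper the signal without extinguishing it.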